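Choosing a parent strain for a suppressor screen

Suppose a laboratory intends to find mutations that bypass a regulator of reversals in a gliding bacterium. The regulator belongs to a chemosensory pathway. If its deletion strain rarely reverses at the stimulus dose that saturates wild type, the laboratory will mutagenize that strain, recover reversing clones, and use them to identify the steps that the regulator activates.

The screen's interpretation rests on the regulator being an activator, which one dose cannot establish. In pilus-driven Myxococcus xanthus, loss of the FrzE receiver brake increases reversals at low stimulus but stops them at high stimulus. Deleting the positive regulator FrzZ partly restores them. A suppressor can therefore be a lost activator, even when the investigator expects a mutation that boosts signaling. Whether another organism shares this behavior must be checked.

Before mutagenesis, assay the deletion strain, wild type and a pathway null without stimulus and at about 25%, 50% and 100% of the wild-type saturating dose. Verify that cells keep moving, and plot reversals per cell per unit time.

A mutant that remains low, or climbs to a reduced plateau, supports the planned bypass screen. If basal signaling is already high, however, lower it and retest first. A mutant that begins above wild type and then sinks below it calls for a different reading. In that case, drop the required-activator premise and titrate each suppressor before placing it in the pathway.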